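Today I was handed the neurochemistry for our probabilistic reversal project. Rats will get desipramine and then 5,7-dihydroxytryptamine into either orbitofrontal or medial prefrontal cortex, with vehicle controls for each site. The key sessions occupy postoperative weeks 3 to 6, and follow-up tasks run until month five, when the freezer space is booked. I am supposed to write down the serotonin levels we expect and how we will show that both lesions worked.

What will still be missing by month five? These infusions mostly leave the raphe cell bodies alive, so serotonin can return, probably through regrowth. At three weeks I would expect roughly a fifth of sham in orbitofrontal cortex and a tenth in medial prefrontal cortex. Beyond three months, my orbitofrontal prediction is about 100% of sham, with only partial recovery at the medial site. Terminal tissue alone could make two good lesions look like one success and one failure.

I will start with the calendar. The key sessions should stay early, and I will flag late null results as ambiguous. A late difference between lesion groups could also reflect unequal recovery.

The main addition I need is a tissue-only cohort for each site, identically infused, with its own shams, and killed at week 3. We want to claim depletion throughout the key sessions, so I will add a week 6 collection. I cannot safely interpolate that value, because the evidence on timing is thin and may not transfer to our strain or dose.

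I will base power on those animals, using 16 × (SD/difference)² + 1 per group for 80% power at two-sided alpha 0.05. If our SD is 35 percentage points, an 80-point loss gives just over four, so I need five plus a spare. To detect a 50-point loss at week 6, I need nine plus spares. I should check that SD against our assay records.

For selectivity, I will measure dopamine, noradrenaline and adjacent cortex, always testing raw concentrations against matching shams. Using one region as the other's control is unsafe, since orbitofrontal lesions can raise medial prefrontal serotonin.

The month-five samples will document recovery, and no rat gets dropped for a normal value. I will also note that the early cohorts establish that the surgery works, while individual lesions in the behavioral rats remain unconfirmed for the key period.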